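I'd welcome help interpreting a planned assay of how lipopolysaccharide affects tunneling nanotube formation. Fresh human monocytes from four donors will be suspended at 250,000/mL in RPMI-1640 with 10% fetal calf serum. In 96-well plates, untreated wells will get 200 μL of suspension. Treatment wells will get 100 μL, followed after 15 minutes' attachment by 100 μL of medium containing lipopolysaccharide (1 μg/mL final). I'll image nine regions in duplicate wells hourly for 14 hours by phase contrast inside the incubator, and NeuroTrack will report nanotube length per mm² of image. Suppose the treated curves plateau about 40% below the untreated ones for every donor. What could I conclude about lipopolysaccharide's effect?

Your untreated wells receive 50,000 cells, while the treated wells receive only 25,000. The final volumes match, but monocytes settle onto the same floor area, so the treated cells are at half the surface density. Nanotube length per mm² depends on both how many cells are present and how close their neighbours are.

If length simply scaled with cell number, the treated wells would be 50% lower without any effect of lipopolysaccharide. If it scaled with the number of possible cell pairs, they would be roughly 75% lower. Your 40% decrease actually corresponds to about 20% more length per seeded cell, so it could conceal stimulation. Agreement among donors doesn't help, because all share the same imbalance, and dividing by cell count cannot correct for spacing.

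Seed every well with 100 μL of suspension, allow attachment, and then add 100 μL of medium with or without lipopolysaccharide. As planned, the assay cannot tell you whether lipopolysaccharide decreases, increases or has no effect on nanotube formation.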